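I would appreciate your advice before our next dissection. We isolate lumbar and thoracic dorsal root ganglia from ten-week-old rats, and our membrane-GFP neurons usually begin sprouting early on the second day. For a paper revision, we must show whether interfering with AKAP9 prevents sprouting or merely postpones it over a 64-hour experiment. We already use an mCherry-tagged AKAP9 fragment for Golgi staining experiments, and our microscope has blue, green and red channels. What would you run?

Distinguishing delay from a lasting block requires neurons that stay healthy to the final frame, because sick cells also remain axonless. Your fragment reduces viability too much for that purpose. Losses would inflate apparent failure, while the remaining cells could be those expressing least. Use fluorescently marked CRISPR knockout for the recording. Introduced before plating, it can lower AKAP9 by 48 hours and prevent initiation through 64 hours.

On dissection day, allow one rat, or about a million cells, per nucleofection. Combine membrane GFP with a BFP-marked Cas9 plasmid targeting AKAP9, using 0.5–1 µg each and no more than 2 µg total. Give fresh medium two hours later. Prepare a non-targeting reaction too, and ideally test independent guides. GFP-positive, BFP-negative cells offer a further control within each dish.

Set aside cultures for AKAP9 and GM130 staining at 48 hours. Do not skip this, as the evidence for depletion is limited and your guides need validating. The protein may still be present at 24 hours. Confirm loss of γ-tubulin recruitment by proximity ligation between GM130 and γ-tubulin, matching fixation times since the signal is transient.

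Acquire images at 10–20 minute intervals between 24 and 64 hours, keeping exposures near 20–50 ms. Have someone unaware of the conditions mark each first sustained axon. Per animal, calculate the number that initiate over the number that are viable and began without an axon. Tabulate deaths and cells already bearing axons separately, and verify comparable survival. A delay would appear as late sprouting, whereas a block should leave nearly all knockouts axonless while most controls grow.

Keep the fragment for 24-hour staining or short EB3 comet movies around 36 hours, checking its poorly characterised survival window in your cultures. You need those results to implicate the Golgi, since knockout removes AKAP9 everywhere. Restrict your conclusion to initiation within the recorded period.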